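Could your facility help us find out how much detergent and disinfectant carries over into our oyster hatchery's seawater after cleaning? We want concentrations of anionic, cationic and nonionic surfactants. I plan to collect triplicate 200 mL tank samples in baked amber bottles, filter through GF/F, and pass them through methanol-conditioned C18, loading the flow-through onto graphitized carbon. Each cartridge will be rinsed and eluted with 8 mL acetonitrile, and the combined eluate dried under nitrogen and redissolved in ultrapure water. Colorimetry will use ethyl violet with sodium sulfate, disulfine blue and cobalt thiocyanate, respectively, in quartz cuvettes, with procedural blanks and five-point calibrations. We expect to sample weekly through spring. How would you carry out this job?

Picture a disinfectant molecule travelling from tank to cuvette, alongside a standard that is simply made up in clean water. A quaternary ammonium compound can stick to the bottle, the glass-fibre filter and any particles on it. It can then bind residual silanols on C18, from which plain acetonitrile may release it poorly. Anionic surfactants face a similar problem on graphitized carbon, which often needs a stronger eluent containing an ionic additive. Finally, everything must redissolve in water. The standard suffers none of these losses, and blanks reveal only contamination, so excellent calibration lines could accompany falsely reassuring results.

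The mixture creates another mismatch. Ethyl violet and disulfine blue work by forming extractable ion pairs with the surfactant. What happens when detergent and disinfectant share the concentrate? The anionic detergent can pair with the cationic disinfectant and keep it from the dye, so real carryover could read as nothing. Cationics can also respond to cobalt thiocyanate and pass for nonionics. Both errors would shift with each week's cleaning, so no fixed correction would work. Yet two different sorbents are unlikely to retain the classes in the same proportions, and combining their eluates throws away whatever separation they have achieved.

I would keep the two 8 mL eluates apart, dry them and redissolve each in about 4 mL of water. We run all three assays on each extract and only then add the amounts. To check losses and remaining masking, we also carry a mixed seawater spike from bottle to cuvette, treating cationic results as likely underestimates.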